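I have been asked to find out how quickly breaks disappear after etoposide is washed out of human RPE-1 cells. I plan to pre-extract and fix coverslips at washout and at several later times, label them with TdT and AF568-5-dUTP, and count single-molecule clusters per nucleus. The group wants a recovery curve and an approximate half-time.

My curve needs signal that comes from the drug. I am tempted to use whatever labels most heavily, since cutting the incubation or raising natural dNTPs is said to reduce TUNEL signals in fixed human cells. But I don't know that the extra signals are breaks, and a background floor could look like unfinished repair.

I will start from 94 µL buffer and 4 µL TdT from the Click-iT TUNEL kit, with 50 µM dye-dUTP and 10 µM dNTPs in total, kept humid at 37 °C for 12 hours. That is workable, though perhaps not optimal. Before the time course, I will compare it with a one-hour reaction and a 100 µM dNTP reaction, using freshly damaged and untreated cells. Each duration gets a no-TdT control, and all images get the same thresholds.

The winner is the reaction with the widest damaged-minus-untreated gap and a low no-TdT count, or the quicker one if they tie. I will use it at every time point, subtract matched untreated counts, and read the half-time from that excess.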